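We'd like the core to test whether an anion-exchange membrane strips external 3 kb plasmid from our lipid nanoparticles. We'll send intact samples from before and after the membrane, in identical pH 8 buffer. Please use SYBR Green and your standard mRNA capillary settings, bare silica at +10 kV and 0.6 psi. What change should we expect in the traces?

Buffer differences often spoil such comparisons, but yours are matched.

Our concern is that you would follow one component by its timing, beside a related one carrying the same stain. Unresolved components are measured as a sum and attributed to whichever interests you. Blots of the cell-death protein gasdermin D have this trouble: two nearly equal fragments, measured together, overstate the pore-forming one.

Your pair is external plasmid and stained particles. Even after perfect removal, expect signal where plasmid runs, which could make a working membrane look ineffective. Any decrease might also be lost particles.

Our mRNA settings don't transfer, because free plasmid co-migrates with the particles. We propose a one-minute neutral coating rinse to suppress electroosmotic flow, followed by −10 kV with 0.6 psi forward pressure. On our 30 cm path to the detector, expect free DNA at 2–3 minutes and particles from about 4. Successful stripping should shrink the early peak. Please send naked plasmid too, so that we can confirm and calibrate it.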